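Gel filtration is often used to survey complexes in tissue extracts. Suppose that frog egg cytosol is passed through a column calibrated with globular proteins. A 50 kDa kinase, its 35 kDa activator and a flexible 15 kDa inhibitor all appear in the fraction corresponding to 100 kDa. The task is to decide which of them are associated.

Most people would add the masses and declare a trimer. Yet columns, like native gels, respond to shape. A disordered inhibitor can make its complex elute much earlier, while its self-oligomers may share a fraction with the kinase–activator pair. Inject each purified protein alone at several concentrations, followed by verified candidate complexes, using the same column and buffer. Blot all extract fractions, assign peaks against these standards, and confirm contacts by co-immunoprecipitation. Evidence from different laboratories is uneven, so use these runs to check whether either effect applies.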